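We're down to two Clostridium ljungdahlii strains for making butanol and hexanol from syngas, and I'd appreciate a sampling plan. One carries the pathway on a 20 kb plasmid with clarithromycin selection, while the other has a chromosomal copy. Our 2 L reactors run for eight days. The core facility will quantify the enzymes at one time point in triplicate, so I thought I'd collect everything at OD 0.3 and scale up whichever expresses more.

A ranking at OD 0.3 could flatter the plasmid strain. Its enzyme levels may match the chromosomal strain's early and then drop despite clarithromycin, so you would miss a difference that matters for production.

Trace each strain's growth in a pilot reactor run. Take your triplicates as that strain enters stationary phase, before its density declines, keeping syngas on and pH and antibiotic conditions matched. Compare pathway enzyme per microgram of soluble protein there. Evidence linking this measure to output is slim, so let day-eight alcohol titers settle any disagreement.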